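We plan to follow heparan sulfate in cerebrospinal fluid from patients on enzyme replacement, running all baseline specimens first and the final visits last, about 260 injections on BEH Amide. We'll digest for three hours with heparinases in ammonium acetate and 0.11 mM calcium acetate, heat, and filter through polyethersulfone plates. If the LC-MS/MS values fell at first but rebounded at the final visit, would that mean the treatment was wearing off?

Your final visits will be measured on hardware that has seen all the earlier samples, along with every reagent your preparation leaves in them. Killing an enzyme doesn't remove the substances that supported it, and repeated contact with those can shift a measurement in ways that resemble biology.

Here the calcium carries through to the column. It is thought, though not proven, to be why BEH Amide separation fails early with these digests, something reported by just one laboratory. Poorly resolved isomers would be counted together, pushing late results upward. A rebound could therefore appear while the treatment was still working, and your present design couldn't distinguish that from relapse.

Add EDTA to 2.5 mM between digestion and heating, using 5.3 µL of 50 mM stock per 100 µL. It may look unnecessary beside a heat stop, but you are adding it to keep the column separating. Change the plates to 30 kDa regenerated cellulose too, because polyethersulfone, like polypropylene, can give intense PEG-like peaks. Treat calibrators and blanks alike, mix the visits across the run, and take a rebound seriously only if an interspersed pooled control shows stable peak widths and isomer resolution.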